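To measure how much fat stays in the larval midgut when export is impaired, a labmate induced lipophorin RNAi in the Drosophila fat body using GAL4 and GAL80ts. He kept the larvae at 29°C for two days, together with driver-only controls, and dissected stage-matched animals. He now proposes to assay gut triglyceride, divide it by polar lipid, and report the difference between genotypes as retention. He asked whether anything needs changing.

His plan is sound. A long induction is a problem when export is blocked with dominant-negative dynamin in enterocytes, because droplets accumulate within hours and then decline strongly by the next day. He has depleted lipophorin, however, and loss of this carrier produces sustained retention in the gut. The two days also give the existing protein time to run down, so there is no reason to shorten the shift. He should assay the guts he has, normalise to polar lipid, and interpret an increase over the matched controls as retained fat.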